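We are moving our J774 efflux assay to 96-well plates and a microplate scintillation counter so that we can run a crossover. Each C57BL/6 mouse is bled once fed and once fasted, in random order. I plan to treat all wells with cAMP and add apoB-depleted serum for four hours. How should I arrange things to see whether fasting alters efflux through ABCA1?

Each mouse needs four sets of wells: fed serum and fasted serum, each on cells with and without cAMP. Put all four on one plate, at least in triplicate.

Using a mouse as its own control does not separate the efflux routes. Unlike human serum, mouse serum probably draws only about a tenth of its efflux through ABCA1, or roughly 1 point out of 10-12%. A shift in your totals could come entirely from the other nine tenths.

Express medium counts as a percentage of medium plus cell counts, and remove the matching serum-free blank. For each bleed, subtract untreated from treated efflux, keeping any negative result. Then take the fasted difference minus the fed difference, and average across mice. Show the totals too.

Try the new counter on a pilot plate first. Each bleed's difference has a standard error of sqrt(s1²/n1 + s2²/n2), where s is each condition's standard deviation and n its well count. Triplicates with deviations of 0.5 give about 0.4 points, nearly half the likely signal. That signal size is not widely established, so let the pilot set your replication.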